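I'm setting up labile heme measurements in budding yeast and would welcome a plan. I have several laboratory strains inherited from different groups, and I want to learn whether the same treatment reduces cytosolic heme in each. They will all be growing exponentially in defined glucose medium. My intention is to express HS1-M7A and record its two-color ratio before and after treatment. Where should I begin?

Begin by measuring how full both M7A and its tighter-binding parent, HS1, are in each untreated strain, and repeat on a second day. Occupancy is (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2. Empty the sensors by growth with 500 μM succinylacetone for 14-16 hours. Fill them with 50 μM hemin, 1 mM ascorbate and 100 μg/ml digitonin at 30 °C for 30 minutes, and wash.

Establish each HAP1 genotype too, and compare only matched strains. The oft-quoted 20-60% for M7A comes from S288C's defective allele. Functional Hap1 often leaves M7A under 10% without any heme shortage, so an affected strain could appear unresponsive. Genotype can't settle the choice, since such cells sometimes reach 40% and the pattern isn't established in every background.

Two empty sensors call for checking the calibration and total heme. Where M7A stands clear of both limits beyond replicate scatter, stay with it. Where it is at its floor and HS1 is well loaded, HS1 looks more promising, on baseline alone. Adopt it if it responds to partial depletion with lower succinylacetone doses.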